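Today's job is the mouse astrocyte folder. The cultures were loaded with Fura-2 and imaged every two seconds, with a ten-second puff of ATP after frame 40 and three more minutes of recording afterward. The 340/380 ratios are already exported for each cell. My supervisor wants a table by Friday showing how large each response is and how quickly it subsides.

A resting ratio can drift, because the 340 and 380 signals needn't fade equally fast. Subtracting one baseline number would leave that slope in my peaks and especially my decay times. So I'll first fit D(t) = a·exp(−bt), rising or falling, to the field average of frames 1 to 40, provided they're free of spontaneous transients. The tail stays out, since calcium often lingers there and I'd erase real signal. I'll project D forward, scale every trace by D(0)/D(t), and only afterward subtract baselines and measure. Cells that ignored ATP should come out flat.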